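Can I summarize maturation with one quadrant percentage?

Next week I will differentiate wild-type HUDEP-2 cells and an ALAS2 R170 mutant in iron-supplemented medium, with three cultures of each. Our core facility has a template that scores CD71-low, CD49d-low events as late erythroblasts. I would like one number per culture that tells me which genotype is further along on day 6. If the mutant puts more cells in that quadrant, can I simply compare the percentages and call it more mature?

No. You also need to count stages under a microscope. After six days, these heme-deficient mutants have less surface CD71 and CD49d than wild type, so your template would rank them ahead. On stained slides, they have a lower proportion of mature erythroblasts, which ranks them behind.

The template is appropriate for unperturbed differentiation. Once heme or iron metabolism is disturbed, low signal alone cannot establish a later stage. Nor can you set CD71 aside as the iron-related marker and trust CD49d, because the same perturbation can affect both.

I would do the following:

1. Run all six cultures in parallel, and take a flow sample and a slide sample from each at the same harvest.

2. Collect your quadrant percentage, but rename it "CD71-low, CD49d-low" in place of "late erythroblasts."

3. Stain the slides with May-Grünwald-Giemsa and classify the cells by stage, using one set of criteria. To be careful, let nuclear condensation guide you more than cytoplasmic color, which varies with hemoglobin.

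4. For each culture, divide the count at each stage by the total counted. Plot this distribution next to the flow result.

5. If you want to test the gating itself, sort both genotypes through a single narrow CD71/CD49d window and compare nuclear size after DNA staining. If the sizes differ consistently, that window is not selecting cells of equal nuclear maturation.

6. Write each conclusion with its source attached, so that a statement about surface staining is never mistaken for one about morphology.

Do not discard the flow data when the slides contradict it. Cells with little hemoglobin may just appear younger when stained, so the microscope is not automatically the winner.

If time is tight, put your effort into the stage counts. Book the cytocentrifuge for the same morning as the cytometer, and plan on two readouts per culture.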